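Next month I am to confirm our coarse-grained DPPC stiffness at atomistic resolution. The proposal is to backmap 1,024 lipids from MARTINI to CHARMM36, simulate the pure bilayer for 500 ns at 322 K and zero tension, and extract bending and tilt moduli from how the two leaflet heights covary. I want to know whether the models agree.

First I must find how many usable wavevectors this box has in CHARMM36 itself. DPPC leaflets decouple at qd ≈ 0.8 nm⁻¹ there, compared with 1.1 in MARTINI, so identical boxes don't give equally constrained fits.

From a pilot, I'll calculate the leaflet cross-spectrum C(q) = Re⟨h₊(q)h₋(q)*⟩. Then I'll fit both moduli and qd with L²q⁴C/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴], staying below 0.9qd.

At 0.63 nm² per lipid, the side L is 18 nm. Integer pairs in q = (2π/L)√(i² + j²) give 0.35, 0.49, 0.70 and 0.78 nm⁻¹. A cutoff around 0.74 leaves three points for three parameters, one short of the bare minimum. Finishing the 500 ns wouldn't change that count, and I could mistake a loose fit for disagreement between models.

If the pilot bears this out, about 1,800 lipids is my first candidate, where several hundred nanoseconds should give roughly 5–10% uncertainty. I'll compare the force fields only after seeing smaller errors and consistent moduli across time blocks and cutoffs.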